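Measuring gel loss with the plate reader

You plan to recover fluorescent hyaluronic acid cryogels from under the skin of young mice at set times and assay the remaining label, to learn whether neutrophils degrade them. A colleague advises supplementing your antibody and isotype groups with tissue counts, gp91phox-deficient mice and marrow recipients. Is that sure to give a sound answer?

Without those additions, you will see almost normal gel loss while overlooking the neutrophils that survive depletion at the implant. Changing the instrument doesn't alter that. So yes, the additions guard against wrongly dismissing neutrophils, and they test whether the oxidase is needed. They will not identify the responsible cell, and they have not been ranked in a direct comparison.

1. Reserve gels and neighboring tissue from both antibody groups on day 1 and near the control half-life. Count with intracellular Ly6G, because surface staining misses antibody-coated cells. Any survivors make unchanged degradation inconclusive.

2. Harvest from gp91phox-deficient and matched normal mice over two months, using day 3 gels as the baseline. Expect very little loss in the mutants, whose neutrophils and macrophages both lack the burst.

3. After 1000 cGy and syngeneic, lineage-depleted marrow, harvest on days 5, 16, 21 and 26, with nonirradiated controls on the first two dates. This brackets the onset of breakdown as neutrophils return, although irradiation reduces macrophages too.

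4. If you need to name a cell, remove gp91phox from each lineage separately and pursue whichever deletion slows breakdown.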